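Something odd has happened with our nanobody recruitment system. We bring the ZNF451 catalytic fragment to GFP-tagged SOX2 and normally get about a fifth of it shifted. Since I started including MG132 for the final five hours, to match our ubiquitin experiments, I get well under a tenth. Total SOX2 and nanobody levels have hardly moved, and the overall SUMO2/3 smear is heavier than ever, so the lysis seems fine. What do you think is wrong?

My best bet is that MG132 is starving your ligase of free SUMO2/3. Proteasome inhibition traps SUMO on accumulating misfolded proteins, which would explain both the heavier smear and the weaker SOX2 shift. The ZNF451 fragment may be especially sensitive because it needs two SUMOs, one to transfer and another on the back of Ubc9. I'd drop the MG132, since you don't need it to preserve SUMOylation.

The effect may not hold in every system and the mechanism is unproven, so compare DMSO with one, two and five hours of MG132, and check these possibilities in order:

1. If SUMO is limiting, the free band at about 15 to 18 kDa should fall along with the SOX2 shift. Use a gradient gel and a 0.2 µm membrane to retain it. Coexpressing mature SUMO2 should restore the shift, whereas a nonconjugatable version should not.
2. Modified SOX2 may have become insoluble, which a strong soluble smear doesn't exclude. If you clear your lysates, run the pellet too. Boiling and sonicating whole cells in SDS with 20 mM NEM should recover it.
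3. The conjugates may have gained longer SUMO or ubiquitin chains and left your usual bands. Look at the top of the lane, and treat washed GFP immunoprecipitates with USP2 to see whether removing ubiquitin restores them.

If the experiments must match, run both readouts with and without MG132, or use the shortest exposure that gives adequate ubiquitin signal. Should you add SUMO2, include a control without recruitment, because basal modification may rise too. If you also use an inactive fragment as a control, mutate both SUMO-interacting motifs and check that the shift falls to baseline, since single mutants can remain active in cells.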